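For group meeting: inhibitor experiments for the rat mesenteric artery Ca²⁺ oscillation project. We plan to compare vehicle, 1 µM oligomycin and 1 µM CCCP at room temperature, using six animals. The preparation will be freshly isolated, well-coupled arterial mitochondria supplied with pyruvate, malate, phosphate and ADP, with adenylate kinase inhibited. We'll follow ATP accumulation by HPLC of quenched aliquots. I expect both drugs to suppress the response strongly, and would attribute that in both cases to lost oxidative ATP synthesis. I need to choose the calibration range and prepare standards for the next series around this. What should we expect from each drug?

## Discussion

Oligomycin blocks ATP synthase directly, while CCCP dissipates the proton gradient that drives it. They push oxygen consumption in opposite directions, but you are measuring ATP, so both should lower the signal unless another source fills in. Isolation removes essentially all glycolysis, and you have inhibited adenylate kinase, which would otherwise make ATP from the added ADP regardless of either drug.

The remaining source is substrate-level phosphorylation at succinyl-CoA synthetase. With oligomycin, NADH accumulates and slows the citric acid cycle, limiting that route. With CCCP the cycle can keep turning, but the yield is small beside oxidative phosphorylation, and ATP synthase running backwards can consume what is made. That hydrolysis means the two drug traces needn't coincide. Since you start with ADP and no substantial ATP pool, however, lost synthesis is still the main reason accumulation fails.

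Would the vehicle give enough signal for comparison? Room temperature slows things and arteries yield little material, but well-coupled mitochondria with these substrates should accumulate ATP steadily. Both doses are ordinarily effective in dilute mitochondrial suspensions, although the completeness of uncoupling depends somewhat on protein and albumin content. HPLC of quenched samples also avoids drug interference with a reporter enzyme. Any ATP contaminating the ADP will appear equally in all arms as a starting offset.

I'm confident you should expect strong suppression with both drugs, and your attribution is sound. Oligomycin should give a nearly flat trace, and CCCP a nearly flat or slightly falling one. Prepare the standards as planned, spanning a blank and concentrations near your quantification limit up to the full vehicle yield, with the treated samples expected at the bottom of that range.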